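A well of primary blood vessel cells given plasmid DNA often makes barely detectable protein, and extra DNA helps inconsistently. The cells probably sense the foreign material and suppress its expression. More generally, a procedure intended to reveal something in living cells can prompt them to change it.

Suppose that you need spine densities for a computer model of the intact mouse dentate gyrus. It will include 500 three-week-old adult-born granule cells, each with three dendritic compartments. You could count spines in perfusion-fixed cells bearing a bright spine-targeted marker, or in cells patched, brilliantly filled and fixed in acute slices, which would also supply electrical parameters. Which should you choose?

The second route manipulates cells before their structure is fixed. The cases match in pattern, with no shared mechanism implied.

| Part | Vessel cells | Young neurons |
|---|---|---|
| Intrusion | DNA delivery | Slicing and filling |
| Suspected response | Immune signalling | Spine retraction |
| Low reading | Expression | Spine density |
| False reassurance | Plenty of DNA | Plenty of dye |

A model built on fills could therefore give young neurons too few inputs.

Choose perfusion, matching cell age and dendritic layer. Limited evidence puts brightly filled young granule cells about 45% lower, so do not borrow the expectation of added spines from sliced CA1. If you later model a treatment measured only in slices, multiply your perfused baseline by its treated-to-control ratio, which appears to transfer better than its absolute density.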